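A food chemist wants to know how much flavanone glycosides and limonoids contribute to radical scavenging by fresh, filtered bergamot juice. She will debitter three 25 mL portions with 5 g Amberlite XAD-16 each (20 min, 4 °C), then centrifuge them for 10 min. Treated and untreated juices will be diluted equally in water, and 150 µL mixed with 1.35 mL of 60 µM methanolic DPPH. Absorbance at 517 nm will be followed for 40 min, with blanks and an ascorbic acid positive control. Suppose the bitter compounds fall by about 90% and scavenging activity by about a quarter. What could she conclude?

The difference between the juices measures everything the treatment changes, so the first question is whether it also removes ascorbic acid, a major DPPH scavenger in citrus. If ascorbate supplied roughly three quarters of the activity, about a third would have to disappear to explain the whole fall. XAD-16 is a nonionic, hydrophobic resin with little affinity for such a polar molecule, and half an hour in cold, acidic juice allows little oxidation. Adsorption or oxidation on that scale is unlikely.

Water carried by the resin is a separate consideration. Five grams of hydrated beads hold roughly 3 mL, which could dilute the juice by about a tenth. That cannot explain the whole fall, but it could reduce the true loss to roughly 15–20%. Comparing glucose before and after treatment would supply the correction.

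The resin also binds other phenolics, including flavones and hydroxycinnamates. Flavanone glycosides are the dominant phenolics in bergamot juice, however, and include neoeriocitrin, whose catechol group reacts well with DPPH. The other compounds probably account for a smaller part of the loss. Naringin and the limonoids are weak scavengers, so extensive debittering with only a modest loss of activity is chemically reasonable.

She could conclude that the bitter fraction, together with phenolics removed alongside it, makes a minority contribution to DPPH scavenging, up to about a quarter and somewhat less if the resin added water. Most activity survives debittering and probably comes from ascorbic acid and other polar constituents. The experiment does not separate flavanones from limonoids, although their structures suggest that flavanones supply nearly all of their joint share.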